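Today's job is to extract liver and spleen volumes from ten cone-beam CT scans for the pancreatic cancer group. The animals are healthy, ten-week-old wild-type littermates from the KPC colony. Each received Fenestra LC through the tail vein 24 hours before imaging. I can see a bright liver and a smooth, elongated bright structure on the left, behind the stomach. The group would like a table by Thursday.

In a mouse carrying a KPC tumour, I would hesitate to call all bright soft tissue liver or spleen, because the tumour also collects this agent by 24 hours. These animals are healthy wild types, however, so there is no tumour to collect it. The elongated structure has the shape and position of spleen, and I will label it accordingly.

I will apply our normal threshold, remove bone, separate the two organs and inspect the edges. Multiplying each voxel count by the voxel volume will give me the table.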